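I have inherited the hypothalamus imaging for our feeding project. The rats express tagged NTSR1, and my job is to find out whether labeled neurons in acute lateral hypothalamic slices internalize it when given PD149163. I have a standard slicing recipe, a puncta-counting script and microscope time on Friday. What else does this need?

My first image must show resting cells, yet slicing probably spills neurotensin onto them. With standard recovery, part of the response could be over before I look. I will therefore recover and hold the slices in 1 μM SR48692, withdraw it only on the rig, take a drug-free baseline and add 10 μM PD149163.

Will leftover blocker ruin that? It is reversible, and this much agonist should still work. The support is thin and comes from mouse midbrain, so I will also stimulate unprotected rat slices to see what I gain.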